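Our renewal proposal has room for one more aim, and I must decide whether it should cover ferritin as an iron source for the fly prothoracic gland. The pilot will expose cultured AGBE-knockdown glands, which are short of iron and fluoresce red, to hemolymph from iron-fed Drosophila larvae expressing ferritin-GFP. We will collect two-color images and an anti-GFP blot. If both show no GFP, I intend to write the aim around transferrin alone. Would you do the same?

A quick negative would write off ferritin using an assay that misses this hemolymph's activity. In cultured AGBE-knockdown glands, it considerably reduces the red heme precursors that signal iron starvation, while images and blots remain GFP-negative.

Base the aim on the red channel. Compare treated glands with glands given medium alone or hemolymph from chelator-fed donors, using transferrin-1-secreting fat bodies to show that rescue is possible. Measure gland iron as well, to distinguish delivery from a hormonal effect.

Then add hemolymph from iron-fed transferrin-1 knockdown larvae, verifying that their fat bodies have lost the ability to rescue. Their hemolymph still works nearly normally, and 1 mM ferric ammonium citrate alone does not work. A transferrin-only aim would leave that activity unexplained.

"Do we actually know why the glands improve without turning green?"

The reason is unsettled. Ferritin probably brings the iron, perhaps with too little label to see, or perhaps only in its untagged form. Another hemolymph component could also be responsible. Write the aim around identifying the carrier, and make ferritin removal its first experiment.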